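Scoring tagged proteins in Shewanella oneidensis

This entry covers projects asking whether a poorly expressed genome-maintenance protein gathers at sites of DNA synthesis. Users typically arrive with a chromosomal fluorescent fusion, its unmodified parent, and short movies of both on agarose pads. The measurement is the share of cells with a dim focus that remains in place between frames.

1. Build a fluorophore-only strain for each promoter, preserving translation signals and checking brightness. Free fluorophore can give stable-looking foci in some 30% of cells, which the parent strain cannot reveal.
2. Score it alongside the fusion in independent experiments, because this background is not seen consistently across labs. Accept only an excess larger than replicate variation.
3. Image confirmed non-replicating cells, because fork-dependent foci should decline.
4. Image replisome subunits of known stoichiometry and report your detection limit, because binding below it remains possible.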